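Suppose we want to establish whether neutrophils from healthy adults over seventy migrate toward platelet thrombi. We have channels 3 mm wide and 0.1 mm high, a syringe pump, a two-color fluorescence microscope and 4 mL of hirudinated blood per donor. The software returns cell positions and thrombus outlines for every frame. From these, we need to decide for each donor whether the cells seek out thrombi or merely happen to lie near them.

Begin with what produces a directed track. Flowing blood delivers platelets, which join a thrombus and probably release attractant. Flow stretches that material into a downstream plume, so a neutrophil climbing it travels upstream. The plume is a model and the attractant is unidentified, but the reasoning gives two requirements: continued growth and continued flow.

Switching to buffer for cleaner images removes the first, and stopping the pump removes both. Either slows healthy cells and erases their direction, which we could mistake for an effect of age. **We must therefore record while whole blood is flowing.** The steps follow from this.

1. We need large thrombi, so coat with fibrillar collagen at 0.2 mg/mL.
2. We cannot wash, so add 1 µM DiOC6 and 2 µg/mL Hoechst directly to the blood, and use it within three hours of collection.
3. Downstream rolling dominates at 300–500 s⁻¹, so choose a wall shear rate γ of 100 s⁻¹. For width w and height h, γ = 6Q/(wh²). Thus Q = 100 × 3 × 0.1²/6 = 0.5 µL/s, or 30 µL/min.
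4. Allow ten minutes of growth and twenty of recording at that same rate. This requires 0.9 mL plus dead volume.
5. The targets keep enlarging, so segment them at successive times.
6. Exclude rolling by inspecting tracks and speed distributions. Measure crawling speed, each step's angle to the flow, and the distance from cell center to nearest thrombus edge. Speed alone cannot demonstrate steering.
7. Some proximity arises by chance, so compare each donor's distances with equally many random tracks, matched in length and speed and started randomly in the same field.

Young healthy controls should show upstream bias and, in most donors, greater proximity than chance. Otherwise, check blood flow, shear and thrombus growth first. Because the washout evidence is thin, measure its effect in a separate channel.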